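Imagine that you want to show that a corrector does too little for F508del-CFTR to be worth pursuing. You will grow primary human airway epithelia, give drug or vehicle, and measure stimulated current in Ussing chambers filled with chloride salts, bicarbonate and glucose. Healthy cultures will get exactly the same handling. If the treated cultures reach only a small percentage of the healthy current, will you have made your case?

You will not, and the reason is in the bath. It has no phosphate, and corrector-rescued F508del-CFTR gives less stimulated current under that condition. With lumacaftor, you should expect to lose well over half.

Now, you may object that the healthy cultures sit in the same liquid. But dividing by a control only cancels something that affects both groups in proportion. Wild-type current doesn't detectably move when phosphate is left out. The top of your fraction falls, the bottom stays put, and the drug takes the blame.

So write this down: Krebs-Ringer, with 1.24 millimolar K₂HPO₄ and 2.4 millimolar KH₂PO₄. Keep sodium on the apical side, because the effect probably involves phosphate entering with sodium, and quiet the sodium channels with 10 micromolar apical amiloride. Then stimulate, add CFTRinh-172, and measure what disappears. When you give a percentage, say which buffer it belongs to.

If rescue is still small under those conditions, you can call it weak in the ordinary way. Change the bath first, and then judge the drug.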